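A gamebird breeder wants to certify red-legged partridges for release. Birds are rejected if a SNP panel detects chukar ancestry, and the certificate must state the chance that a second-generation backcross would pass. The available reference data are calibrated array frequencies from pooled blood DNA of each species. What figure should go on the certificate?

That chance depends on parental separation. Pooling turns a true frequency difference d into d + e, whose expected square, for zero-mean error, is d² + Var(e). Undetected rare alleles may widen it further. Fst therefore rises and too few simulated backcrosses pass, even using fresh pools.

To compensate, measure the rise using birds typed both pooled and singly. Reset fixed frequencies to 0.025 or 0.975. Give each frequency f its first Beta(kf, k(1 − f)) draw nearer the other species, decreasing k from 200 until the rise is cancelled. Quote the resulting pass rate as a cautious, simulation-only estimate.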